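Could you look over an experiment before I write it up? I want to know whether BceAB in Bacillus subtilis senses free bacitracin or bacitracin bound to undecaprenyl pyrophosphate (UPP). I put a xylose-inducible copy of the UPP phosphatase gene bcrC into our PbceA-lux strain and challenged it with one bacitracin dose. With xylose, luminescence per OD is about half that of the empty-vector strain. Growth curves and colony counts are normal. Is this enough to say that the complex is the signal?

Not yet. Extra phosphatase can halve reporter output nonspecifically, even in cells that grow and plate normally. You need to know whether the dose required for a response has changed. At low occupancy, the complex concentration is about [bacitracin][UPP]/Kd, so more UPP should let less drug produce the same signal.

1. Add a bcrC deletion and its complemented derivative to your strains. Accumulating UPP may give a much cleaner answer than depleting it. Use a pathway model, if available, to check that neighboring intermediates should be spared.

2. Run full subinhibitory dose series, reaching the plateau where possible. Extend them well over a hundredfold below the parent's half-maximal dose (EC50). Include zero drug to see whether UPP alone triggers signaling. Read luminescence per OD at early steady state, around 30 minutes.

3. Compare raw plateaus, then scale each strain from its own minimum to its own maximum. Fit y = 100/(1 + (EC50/dose)^h), where h is the slope. Compare shared and separate EC50 fits with an extra sum-of-squares F test.

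4. Repeat with mersacidin, which activates BceAB through lipid II, and with nisin on a PsdAB reporter. These controls decide the interpretation. An inactive BcrC cannot replace them, because catalysis itself may disturb the whole pathway.

5. Since BceAB regulates its own production, confirm any shift with bceAB expressed from an independent promoter.

A lower bacitracin EC50 in the deletion, with unchanged curve shape and unaffected controls, supports UPP dependence, though it does not prove binding. Lower plateaus with overlapping normalized curves and similarly weakened controls indicate a general effect. Until you have these comparisons, call your result inconclusive.

This approach rests on one organism and modeled UPP pools, and other labs' results are mixed. Check that your shift repeats in independent cultures and disappears on complementation.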